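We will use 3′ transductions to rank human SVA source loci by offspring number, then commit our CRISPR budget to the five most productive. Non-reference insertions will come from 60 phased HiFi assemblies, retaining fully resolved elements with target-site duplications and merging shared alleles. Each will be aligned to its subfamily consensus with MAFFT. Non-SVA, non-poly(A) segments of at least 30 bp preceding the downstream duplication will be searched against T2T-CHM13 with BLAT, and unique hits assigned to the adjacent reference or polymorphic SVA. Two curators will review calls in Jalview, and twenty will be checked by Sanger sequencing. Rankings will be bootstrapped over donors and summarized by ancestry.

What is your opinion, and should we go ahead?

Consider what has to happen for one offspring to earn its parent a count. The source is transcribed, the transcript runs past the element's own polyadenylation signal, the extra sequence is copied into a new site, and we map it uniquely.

We cannot control readthrough, and HiFi assemblies should recover the copied sequence accurately. But can a real tag fail our calling rules? The first bases beyond a parent's tail are its own target-site duplication, usually well under 30 bp. A transcript ending there leaves a genuine tag that we discard. It is too short to place across the genome, yet could be informative among a few candidate parents.

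Longer tags face another problem. CHM13 contains SVA offspring too, so a source that has already copied its flank into the reference yields several hits. Requiring uniqueness therefore risks penalizing the very productivity we want to measure. Both losses depend on the locus, so they could change the top five, and validating or bootstrapping the surviving calls would not tell us.

I would hold the CRISPR budget until we have made two changes. We should drop the floor and match short segments to the sequence just beyond each plausible parent's tail, starting with its duplication, with unrelated SVA flanks as a control for chance. We should also resolve multiple hits by excluding copies that carry their own poly(A) tail or share a duplication pair with an SVA, leaving the original locus. Then we can rerank, labeling anything still ambiguous as unresolved.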